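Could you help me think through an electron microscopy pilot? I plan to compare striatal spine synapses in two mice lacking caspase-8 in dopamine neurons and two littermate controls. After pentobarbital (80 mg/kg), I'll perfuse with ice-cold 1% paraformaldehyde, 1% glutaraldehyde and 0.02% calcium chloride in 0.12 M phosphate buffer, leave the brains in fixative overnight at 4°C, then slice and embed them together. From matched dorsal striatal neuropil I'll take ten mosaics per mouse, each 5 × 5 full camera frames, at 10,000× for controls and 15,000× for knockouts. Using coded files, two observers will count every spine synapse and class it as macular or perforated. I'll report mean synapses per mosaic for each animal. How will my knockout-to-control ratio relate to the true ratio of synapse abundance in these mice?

The count in a mosaic equals the density of synaptic profiles multiplied by the area imaged. Fixation and embedding are shared, so shrinkage should be similar between genotypes, but the area needs checking. Every mosaic has 25 full frames, and on the same camera the width of tissue in a frame varies inversely with magnification. A frame at 15,000× is two thirds as wide and two thirds as tall as one at 10,000×. With the same fractional overlap, each knockout mosaic therefore covers four ninths, or about 44%, of the control area.

That difference is large and coincides exactly with genotype. Coding the files cannot remove it, because both observers will accurately count unequal areas, and the apparent size of structures may reveal the groups anyway. Higher magnification could also make small synapses and perforations easier to recognise. This might raise knockout counts slightly or shift the classification, but spine synapses are generally recognisable at both settings, so it is very unlikely to offset a 2.25-fold difference in area.

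A smaller concern is that larger synapses intersect more sections, so profile counts reflect size as well as number. A 10% difference in diameter would shift counts by roughly 10%, which matters for a subtle phenotype but is minor beside the area error.

The measured knockout-to-control ratio will thus be about 0.44 times the true density ratio. Equal abundance would look like a 56% loss, and even a true 50% increase would look like a 33% loss. All four mice should be imaged at one calibrated magnification, sufficient to resolve perforations, with counts expressed per square micrometre of neuropil using an unbiased counting frame. Existing images could be rescued by dividing by their actual stitched areas, which multiplies the raw ratio by about 2.25, and matching their resolution before scoring. If synapse size or perforation differs, a disector on serial sections is needed to obtain number per volume.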